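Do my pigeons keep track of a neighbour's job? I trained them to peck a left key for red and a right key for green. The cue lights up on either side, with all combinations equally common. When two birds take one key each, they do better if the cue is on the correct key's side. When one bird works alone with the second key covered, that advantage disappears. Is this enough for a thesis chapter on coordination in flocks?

That depends on what your red-key bird does when it is alone and sees green. It ought to refrain from pecking, but its whole education says that every cue requires a peck. If it simply uses whichever key is uncovered, it is right on half the trials regardless of cue position. The advantage would vanish even in a bird that is highly sensitive to location.

Work out each pigeon's pecking rate for its assigned colour (H) and the other colour (F), both alone and paired. Its accuracy is (H + 1 − F)/2. Two rates close to one mean that the control tells you nothing.

The remedy is go/no-go training. Centre the cue, begin with trials that cannot go wrong, and give grain for correct pecks and correct pauses. Extend the pause whenever a bird reaches 80% in two successive blocks of 40. Then repeat both conditions, verifying that selective pecking lasts.

If lone birds now show the advantage, it does not require a neighbour. The evidence here is sparse, comes from primates and varies between labs, so let your own retest decide.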